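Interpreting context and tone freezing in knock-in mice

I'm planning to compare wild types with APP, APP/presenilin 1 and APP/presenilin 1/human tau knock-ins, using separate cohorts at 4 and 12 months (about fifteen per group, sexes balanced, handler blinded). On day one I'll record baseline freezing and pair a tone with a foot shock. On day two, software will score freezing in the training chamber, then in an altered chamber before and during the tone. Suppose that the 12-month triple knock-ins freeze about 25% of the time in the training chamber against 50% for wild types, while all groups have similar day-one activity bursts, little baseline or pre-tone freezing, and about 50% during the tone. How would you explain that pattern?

Freezing software measures the absence of movement, so a low score could reflect weaker memory, a less effective shock or an animal that cannot keep still. The other phases of the experiment help to separate these possibilities.

Reduced pain sensitivity could weaken conditioning, and context learning can be more sensitive to shock strength than tone learning. To halve context freezing, however, the difference would probably have to be substantial, and it should then leave some trace in the day-one activity burst or in tone freezing. Both are similar across groups, and 50% tone freezing is unlikely to be a ceiling concealing a large difference. Altered pain sensitivity is therefore an unlikely explanation.

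Hyperactivity or impaired expression of freezing could also lower the score, but either should reduce freezing during the tone as well. Conversely, general immobility could inflate the tone score and disguise a broader deficit, but the low baseline and pre-tone values exclude that. Poor perception of the chamber is harder to exclude strictly, although it would have to be considerable to blunt a context defined by sight, smell and floor texture, and nothing here suggests it. If contextual memory were intact, the triple knock-ins should freeze about as much as wild types in the training chamber, as they do during the tone.

The likeliest explanation is a selective impairment of contextual fear memory in the 12-month triple knock-ins, with cued fear learning preserved. This fits dysfunction of the hippocampus or its connections, with relatively intact amygdala-dependent conditioning, although it does not separate encoding from consolidation or retrieval. If the 4-month triples are normal, a genotype-by-age interaction would support an age-dependent deficit. A contribution from human tau should be judged by directly comparing the triples with the APP/presenilin 1 mice at 12 months.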